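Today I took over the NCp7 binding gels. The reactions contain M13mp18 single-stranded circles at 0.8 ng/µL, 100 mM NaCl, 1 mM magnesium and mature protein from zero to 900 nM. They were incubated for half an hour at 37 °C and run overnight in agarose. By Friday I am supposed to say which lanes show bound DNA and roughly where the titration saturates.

I have about 2.4 µM nucleotides, so one protein per 8–10 nucleotides means 240–300 nM. Around there I should find the complex furthest ahead of the control, since NCp7 packs each dilute circle into a smaller, faster particle. Searching only above the free band would put binding at too high a dose. I will follow the gain in mobility to its maximum and log any later smear or well signal as particles fusing. If smearing starts early, I will check the salt, magnesium and linear DNA content, then dilute both partners together.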